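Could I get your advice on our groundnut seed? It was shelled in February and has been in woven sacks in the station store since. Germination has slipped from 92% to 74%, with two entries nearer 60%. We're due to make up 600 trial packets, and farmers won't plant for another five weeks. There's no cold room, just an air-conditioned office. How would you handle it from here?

Get the seed dry, sealed and into the office this week, because shelled groundnut deteriorates quickly in warm, humid air.

1. Check moisture and shade-dry to about 7% or less, using silica gel if necessary. Sealing damp seed encourages mould.
2. Remove damaged or mouldy kernels and store in airtight containers.
3. Retest 200 seeds per entry now if stocks allow, and again two weeks before planting.
4. Pack late in sealed bags, with a registered fungicide dressing and a warning against eating it.
5. Adjust seed numbers and sowing instructions for equal stands, allowing about 25% extra at 74% germination and 50% at 60%.

Replace the two weak lots if you can. If they fall further, drop them, or farmers will be ranking seed quality.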